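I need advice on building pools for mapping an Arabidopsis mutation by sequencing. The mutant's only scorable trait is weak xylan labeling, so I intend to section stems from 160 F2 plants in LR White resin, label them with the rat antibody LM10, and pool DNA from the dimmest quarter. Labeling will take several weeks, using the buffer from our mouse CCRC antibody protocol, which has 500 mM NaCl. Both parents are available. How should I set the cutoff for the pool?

Your pool depends more on reliable labeling than on the cutoff. With 500 mM NaCl washes, LM and JIM antibodies bind less consistently on Arabidopsis LR White sections. Taking the dimmest quarter could collect normal plants from failed slides and dilute your mapping signal.

1. For washes and the anti-rat secondary, prepare 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). LM10 works in this, though how many scoring errors it prevents is uncertain.

2. Before trusting your current buffer, label adjacent wild-type sections in both, with about three slides each plus no-primary controls. Use identical lots, dilutions, times and exposure, and repeat on another day.

3. Choose 100 mM if its specific signal is stronger or less variable, and rescore anything labeled earlier. Keep yours if both always work. If neither works, check the antibodies and tissue preparation.

4. Run the whole population in the chosen buffer, with both parents in every batch. Set the cutoff between the parents, and pool the plants that are repeatedly faint beside bright wild type.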